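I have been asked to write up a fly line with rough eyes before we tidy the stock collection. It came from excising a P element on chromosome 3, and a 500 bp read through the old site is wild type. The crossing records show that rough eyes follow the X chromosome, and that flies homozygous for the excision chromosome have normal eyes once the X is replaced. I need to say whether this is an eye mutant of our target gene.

A clean junction would leave me uneasy if the defect were unmapped or traveled with the excision chromosome. A tiny indel can lie 1–2 kb away, so I would then sequence the whole gene and its flanks against the parental stock.

Here, though, the defect follows the X, and two copies of the excision chromosome give normal eyes. A hidden change near our site on chromosome 3 cannot account for that inheritance. I will record the rough eyes as an unrelated X-linked mutation, with no further sequencing needed to answer this question.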